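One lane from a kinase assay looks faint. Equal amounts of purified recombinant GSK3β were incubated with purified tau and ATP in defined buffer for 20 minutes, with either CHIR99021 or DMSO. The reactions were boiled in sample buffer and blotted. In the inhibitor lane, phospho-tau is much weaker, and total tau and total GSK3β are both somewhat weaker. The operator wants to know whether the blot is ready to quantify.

The usual approach is to expect equal total GSK3β across lanes, and its flaw appears when living cells are treated. CHIR99021 can lower the protein itself, as in SH-SY5Y cells given 10 µM for 24 hours. There, demanding a match rejects good samples, and the loss can inflate a phospho-Ser9/total ratio.

These reactions contain a fixed amount of purified enzyme, with no cells to make or remove it. Total GSK3β should therefore match, and the usual reading applies. Its weakening together with total tau points to uneven pipetting, sample recovery or transfer.

1. Inspect the membrane for bubbles or patchy transfer.
2. Mix the remaining samples and rerun equal volumes, keeping the signals within the linear range.
3. If the totals still differ, repeat the reactions from one master mix of enzyme and substrate.
4. Once the totals agree, divide phospho-tau by total tau in each lane, and then divide the inhibitor value by the DMSO value.

A result reproducibly below one, with matched enzyme input, indicates inhibition.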